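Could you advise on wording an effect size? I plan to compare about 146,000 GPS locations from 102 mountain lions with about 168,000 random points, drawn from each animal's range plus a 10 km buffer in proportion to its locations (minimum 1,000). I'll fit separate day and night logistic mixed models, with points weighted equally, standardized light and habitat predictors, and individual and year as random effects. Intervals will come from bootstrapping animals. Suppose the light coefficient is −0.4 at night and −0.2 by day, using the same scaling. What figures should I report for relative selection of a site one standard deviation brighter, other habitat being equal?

In a used-versus-available logistic model, the slopes estimate an exponential selection function, so exponentiating a coefficient gives relative selection per unit of that predictor. Here the unit is one standard deviation of light.

I wonder briefly about having only slightly more random points than fixes, all equally weighted. But if the selection function is reasonably specified, that ratio mainly changes the intercept, which cancels when two sites are compared. The slopes need availability to be well sampled, and 168,000 points, with at least 1,000 per animal, should do that. I wouldn't expect heavier weighting to alter your message.

That leaves exp(−0.4) = 0.67 and exp(−0.2) = 0.82. I'd write, "Other habitat being equal, relative selection strength for a site one standard deviation brighter was 0.67 at night and 0.82 by day, corresponding to 33% and 18% lower selection." Exponentiate the bootstrap limits for the intervals, and give the standard deviation in its original light units. These figures describe relative selection, so avoid calling them absolute probabilities of use.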